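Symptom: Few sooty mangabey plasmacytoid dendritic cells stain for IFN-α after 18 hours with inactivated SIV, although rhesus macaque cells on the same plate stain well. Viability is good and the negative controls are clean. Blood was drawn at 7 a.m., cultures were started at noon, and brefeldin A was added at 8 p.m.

The cytokine may have left the cells before secretion was blocked. Induction is strong by 2 hours and subsides earlier in mangabeys than in macaques. Repeat with 10 µg/mL brefeldin A added 2 hours after the virus in both species, keeping the 18-hour harvest. Process the blood immediately, since the morning's wait may also have weakened the mangabey cells. Neither effect is well quantified, so compare 2-, 4- and 8-hour additions on one fresh draw and check early IFN-α mRNA before concluding that the response is defective.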